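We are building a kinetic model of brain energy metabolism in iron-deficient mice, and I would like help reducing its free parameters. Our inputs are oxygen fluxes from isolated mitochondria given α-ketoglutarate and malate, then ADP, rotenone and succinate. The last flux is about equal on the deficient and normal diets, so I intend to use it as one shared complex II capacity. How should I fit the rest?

Fluxes like yours arise with α-ketoglutarate still acting after rotenone, probably by favouring oxaloacetate, which restrains complex II. Unequal capacities can therefore yield equal fluxes, and your fit would push any missed difference into other parameters. Keep the two capacities separate for now. Remeasure both diets starting from 10 mM glutamate and 2 mM malate, since glutamate consumes oxaloacetate. Evidence on the effect's size is sparse, so include your original mixture in parallel. Fit to the glutamate values, sharing the parameter only if they agree. Rescaling cannot substitute, because suppression may depend on diet.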